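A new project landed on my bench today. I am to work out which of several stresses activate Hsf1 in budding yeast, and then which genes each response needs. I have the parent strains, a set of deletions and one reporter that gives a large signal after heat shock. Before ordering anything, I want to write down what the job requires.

My first instinct is to screen with that reporter and confirm with another, but that could throw away real responses. A synthetic heat shock element (HSE) driving lacZ can see peroxide and barely register glucose starvation. Tagged Hsp26 and Btn2 can do the opposite, although heat induces all three strongly. One stress would fail my screen and the other would fail confirmation. I need both types, qualified stress by stress.

First, I will put HSE-lacZ in every background and read β-galactosidase activity per milligram of protein. Separate strains will get GFP tags at BTN2 and HSP26, for blotting against actin.

Cultures must stay at OD600 0.2-0.8, because heat induction fades in dense cultures and Hsp26 is already high in stationary phase. A 20-minute shift from 30°C to 42°C will tell me that each construct reports heat, and nothing more.

Then comes the part that matters most, which is trying every reporter against every stress in wild type at several doses and times. I will take peroxide into the millimolar range, including 3 mM for 30 minutes. I will compare 0.05% with 2% glucose over several hours, expecting only a slight rise. Mocks get transferred too, since fresh medium changes responsiveness.

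Dividing treated signal by matched mock signal will give me a table from which to assign each stress its reproducible responders. Unfamiliar stresses get the whole panel. One responding reporter makes a candidate, and a flat panel means only "not detected." I will mutate the HSEs in responding promoters, since native genes also answer to Msn2 and Yap1.

Finally, I will score deletions with the assigned reporter and show with a second stress that it still works. Heat will not always serve, as losing SIR2 can remove the lacZ heat response.

The evidence for these blind spots is thin and labs disagree, so my own table takes precedence.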